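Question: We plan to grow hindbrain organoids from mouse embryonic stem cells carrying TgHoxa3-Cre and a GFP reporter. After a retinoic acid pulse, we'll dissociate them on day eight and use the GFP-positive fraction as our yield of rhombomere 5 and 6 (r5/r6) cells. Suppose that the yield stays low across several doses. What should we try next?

Best answer: Your yield assumes that every cell of the desired kind trips the readout. Whenever a tool works in only part of a population, the remainder goes uncounted and the process looks less successful than it is. Multi-plasmid transfection gives a related warning about untested coverage: for unknown reasons, cells expressing one plasmid often lack expression of another, and more DNA doesn't fix lipid delivery.

You could be making r6-like cells that never turn green, and discarding a good protocol. I can only suspect this in organoids, which may regulate the transgene differently.

In embryos, TgHoxa3-Cre labels r5 and rostral r6 but fails in caudal r6, while MafB-Cre labels r6 throughout. Before changing the medium, stain early organoids for MafB and look for positive progenitors without GFP. Then compare matched MafB-Cre, TgHoxa3-Cre and Egr2-Cre (r3 and r5) reporter lines, verifying their domains in day 11.5 embryos. A surplus with MafB-Cre would suggest caudal r6 identity, after excluding late expression in neurons. Judge your doses with the driver whose full coverage you have confirmed.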